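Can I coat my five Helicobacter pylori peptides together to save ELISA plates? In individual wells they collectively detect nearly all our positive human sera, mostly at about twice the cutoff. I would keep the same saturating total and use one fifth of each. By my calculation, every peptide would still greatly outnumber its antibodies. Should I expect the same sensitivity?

Readings at twice the cutoff leave little room for loss. Mixtures typically read below a serum's best peptide despite antigen excess, probably because antibodies cannot bridge two identical neighbors. Strong peptides cope, but moderate ones like yours could lose twenty points of sensitivity or more.

Outcomes for small mixtures vary by lab, so run yours against individual wells with the same sera and reagents. Subtract no-peptide backgrounds, give the mixture its own cutoff from negatives, and compare detections at equal specificity. If too many vanish, stay with separate wells or find stronger peptides.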